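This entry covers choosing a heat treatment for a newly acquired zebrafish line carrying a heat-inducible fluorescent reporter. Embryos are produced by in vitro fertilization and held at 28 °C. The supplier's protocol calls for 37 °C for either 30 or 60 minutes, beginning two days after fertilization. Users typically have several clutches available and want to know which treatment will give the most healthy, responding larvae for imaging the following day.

Start time needs minute-by-minute calibration when newly fertilized eggs are heated to double their genomes. Those eggs pass rapidly through stages of differing tolerance, the most forgiving lying between pronuclear fusion and first prophase, and successful doubling does not show that they will stay healthy. Here, heating begins at two days. The first cell cycle is long past and cells no longer divide in unison, so that narrow window plays no part. Use the established protocol and choose by reporter response.

1. Select normally developing embryos on the day of treatment. This keeps existing defects from being blamed on heat.
2. Divide each clutch among the 30-minute treatment, the 60-minute treatment and an unheated control. Comparing siblings stops differences between parents from distorting the result.
3. Bring the bath and embryo medium to 37 °C, and check the medium with a thermometer. Induction depends on the temperature the embryos actually reach.
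4. Transfer embryos into the warm medium at the supplier's recommended age, using equal volumes and similar numbers. Time the duration carefully because it sets the dose. Starting a few minutes early or late is harmless.
5. Return the embryos to medium at 28 °C, so that each exposure has a definite end.
6. Examine fluorescence after several hours and again at the intended imaging time, keeping microscope settings constant. The protein needs time to accumulate and mature, and the unheated group shows background expression.
7. Record the number treated, the number bright enough to image, and any dead or malformed larvae. Allow for the expected proportion of carriers, since noncarriers cannot respond.
8. Adopt the shorter treatment if its signal is adequate, and otherwise use the longer one. Record the choice so that later experiments are comparable.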